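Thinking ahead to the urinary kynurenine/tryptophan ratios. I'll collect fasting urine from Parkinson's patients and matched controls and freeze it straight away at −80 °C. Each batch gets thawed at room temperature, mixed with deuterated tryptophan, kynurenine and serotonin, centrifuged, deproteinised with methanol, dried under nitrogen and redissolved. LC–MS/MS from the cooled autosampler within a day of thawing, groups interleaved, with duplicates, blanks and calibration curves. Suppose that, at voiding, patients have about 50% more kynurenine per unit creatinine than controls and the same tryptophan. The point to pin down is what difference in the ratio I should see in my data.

The patients' ratio should be about 1.5 times the controls'. Creatinine cancels, so 50% more kynurenine over unchanged tryptophan gives a 50% higher ratio.

Degradation between voiding and injection could alter that, but it would have to affect the groups differently or push kynurenine down to the quantitation limit. Neither is likely here. Both compounds keep well enough through prompt freezing at −80 °C, one thaw and less than a day in a cooled autosampler. Once the deuterated standards are added, they track further losses. Any small fractional loss before then should be shared by both groups and cancel in the fold difference, while interleaving spreads time in the autosampler evenly.

I'll average the duplicates, compare log ratios and report the geometric mean fold difference with its confidence interval. Variation between people will move the estimate around and determine whether it reaches significance, but the expectation stands: a ratio about 50% higher in patients.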